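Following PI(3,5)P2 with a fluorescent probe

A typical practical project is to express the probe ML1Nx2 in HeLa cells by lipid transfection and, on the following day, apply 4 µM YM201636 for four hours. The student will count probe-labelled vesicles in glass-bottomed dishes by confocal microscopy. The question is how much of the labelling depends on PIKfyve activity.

Wash the cells at least three times with complete medium before the inhibitor goes on. YM201636 precipitates easily in the presence of a variety of transfection reagents, a finding that rests on everyday bench observation. Reagent remaining in the dish is probably responsible, although that has yet to be demonstrated.

The full procedure is short.

1. Make the 4 µM solution in fresh medium, using tubes and medium that have not been near the transfection mix.
2. Draw off the culture medium. Cover the cells with warm complete medium, remove it, and repeat until at least three washes are done. Give control dishes exactly the same treatment.
3. Add the inhibitor solution and start the four-hour incubation.
4. Look through each dish for precipitate under the microscope before drawing conclusions from the probe.

It is tempting to add the drug directly and take vacuoles as proof that all is well. However, HeLa cells show mild vacuolar changes after four hours at 100 nM, one fortieth of the intended concentration. Four hours at 4 µM should remove nearly all ML1Nx2-labelled vesicles. If much of the drug has precipitated, a student might see vacuoles alongside surviving vesicles and wrongly decide that those vesicles do not depend on PIKfyve.

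Three extra dishes test delivery. Wash one mock-transfected and one untransfected dish identically, give them the same inhibitor solution, and count vacuoles early, while the response is still rising. Give the third, also mock-transfected and washed, vehicle only, so that reagent particles can be told from drug. Should the untransfected dish contain precipitate, correct the stock, dilution or dose, because further washing cannot solve that problem.

Whether three washes outperform a single change of medium is an open question, but the washing procedure works in transfected HeLa cells. Use it for every dish in this project.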